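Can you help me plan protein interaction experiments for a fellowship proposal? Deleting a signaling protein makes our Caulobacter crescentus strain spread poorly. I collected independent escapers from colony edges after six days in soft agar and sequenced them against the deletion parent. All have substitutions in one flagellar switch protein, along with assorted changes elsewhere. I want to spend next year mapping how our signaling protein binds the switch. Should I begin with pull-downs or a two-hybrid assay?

First check that the switch is the right target. Six days in soft agar can select faster spreading even in wild type, so those substitutions may be unrelated to your protein.

Take independent wild-type colonies through identical selection, then sequence at least two edge isolates and their parent. New mutations anywhere in that switch gene would suggest assay adaptation, although their absence from only two controls would not exclude it. Group the changes unique to your escapers by pathway, since better targets may lie there. Choose a binding assay once a rebuilt allele corrects the original defect.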